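When you dictate part of a model, the adjustable parts pay for your mistake. Take memory for dots in a picture. People's recollections drift toward certain regions. Tell the fit beforehand how many attracting points exist, and it can merge neighbouring regions and put the points in the wrong places.

Or take MRI of brain blood flow, which tracks magnetically labelled water. Declare that cerebrospinal fluid gives no signal, and the label that does reach it gets credited to adjacent grey matter, whose blood supply then looks too generous.

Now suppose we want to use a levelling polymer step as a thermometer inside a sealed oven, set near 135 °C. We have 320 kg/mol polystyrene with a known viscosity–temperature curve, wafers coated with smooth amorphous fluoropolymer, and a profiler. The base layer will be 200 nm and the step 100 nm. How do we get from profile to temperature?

We need a flow model, and it's tempting to dictate zero slip at the bottom, just as others dictated the count or the silent fluid. Sliding is then our uncounted signal, and fluidity receives the credit. We'd infer too low a viscosity and declare that the oven runs hot.

How much sliding? That has to be measured, and for this pairing it's known. Even in slow levelling, the slip length reaches a plateau of 300–350 nm beyond roughly 100 kg/mol. Think monomer size times monomers per entanglement, and reserve tens of nanometres for short chains. Our mean thickness is 250 nm, so flow is about 1 + 3 × 340/250, or five, times faster. Put an identical film on bare silicon in the oven, fit it without slip, and read the temperature from that viscosity.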